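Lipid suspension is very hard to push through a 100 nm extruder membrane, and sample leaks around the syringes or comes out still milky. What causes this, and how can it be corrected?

Most likely the lipid is too cold. Below its phase transition temperature (Tm), the bilayer is too stiff to pass through the pores, so pressure builds and forces sample past the seals or tears the membrane. Hydrate and extrude at least 10 °C above the Tm of the highest-melting lipid: room temperature for POPC, about 40 °C for DMPC, 55 °C for DPPC and 65 °C for DSPC. Give the loaded extruder ten minutes to warm up.

If it is already warm enough, large multilamellar particles are probably clogging it. Dry the film under vacuum for at least two hours, hydrate for 30 to 60 minutes with vortexing, and dilute to 5 to 10 mg/mL. Freeze-thaw five times, then extrude through 400 or 200 nm pores before making 21 passes at 100 nm. An odd number leaves the product in the clean syringe.

Next, check the assembly by pushing plain buffer through a fresh membrane. Leaks point to loose fittings, worn O-rings or damaged plunger tips, while strong resistance suggests a blocked needle or a paper spacer loaded with the membrane. If buffer passes normally, the problem is the sample or its temperature. Wet the membrane and supports, tighten by hand and push slowly, since forcing it can crack a syringe.

Sample that stays milky has usually bypassed the pores, especially if resistance dropped suddenly. Replace the membrane and re-extrude the same material. It should become easier to push within a few passes and end up translucent, although concentrated samples remain hazy. By dynamic light scattering, expect roughly 110 to 140 nm with a polydispersity index near or below 0.1.

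If it clears and then clouds again, suspect aggregation, often from calcium or magnesium with anionic lipids, and leave those ions out. For a mixture that still won't pass, try brief warm bath sonication first, or a gas-driven extruder with a heated jacket.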